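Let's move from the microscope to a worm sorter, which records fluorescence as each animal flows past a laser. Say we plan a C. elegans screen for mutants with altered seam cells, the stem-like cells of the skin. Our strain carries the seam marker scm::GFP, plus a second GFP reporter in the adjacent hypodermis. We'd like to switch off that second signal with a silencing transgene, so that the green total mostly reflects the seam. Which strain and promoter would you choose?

Many of you will object that worm RNA interference spreads, so everything will go dark. Yet in C. elegans, a GFP hairpin produced in the hypodermis strongly silences GFP there with no visible loss of scm::GFP. So begin with normal RNA transport.

Spend your care on the promoter. Native dpy-7 has weak activity in dividing seam cells and could knock down your signal directly. Take its hypodermis-only variant, dpy-7syn1.

Now, a green total cannot tell you which tissue lost light, and different laboratories get different answers about spread. Before sorting, then, put some worms on a slide. Pick out hairpin carriers by a red co-marker, and compare each tissue with that of non-carrier siblings, matching stage and exposure and avoiding saturation.

Is the hypodermis still glowing? Make new lines. Have both tissues dimmed? Retest in a sid-1 mutant, which can't import the RNA. If only the seam recovers, screen in that background, and if neither does, verify the promoter or reduce the dose. When the hypodermis alone is dark, load the sorter.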